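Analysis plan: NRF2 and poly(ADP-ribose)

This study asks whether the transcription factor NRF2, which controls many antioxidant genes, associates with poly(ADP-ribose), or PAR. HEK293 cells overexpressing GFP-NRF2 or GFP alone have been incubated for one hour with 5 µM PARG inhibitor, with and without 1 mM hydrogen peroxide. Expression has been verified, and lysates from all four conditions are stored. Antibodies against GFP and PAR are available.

**Choice of assay.** Total PAR, normalized to loading, will be examined before any binding experiment. An overexpressed stress regulator can prevent PAR from accumulating despite PARG inhibition, making co-immunoprecipitation falsely negative. This is documented for CHD6, but must be measured for our NRF2 construct. If peroxide induction matches the GFP control, we will co-immunoprecipitate.

**Procedure if induction collapses.** Streptavidin-agarose will receive 50 µL of 10 µM biotin-PAR or free biotin in PBS for 30 minutes at 4°C, followed by 80 µM biotin for 15 minutes and two washes. Extracts of unstressed cells will be prepared with protease, PARP and PARG inhibitors. Each 2 mg portion will rotate with 5 µL of packed beads for two hours at 4°C. Washed beads will be eluted in hot SDS buffer and blotted for GFP beside their inputs.

**Interpretation.** Association requires NRF2 on PAR beads but not biotin beads, with GFP alone on neither. GFP-CHD4 will serve as the known binder, and its failure will void a negative result. Capture will not be taken as proof of direct contact.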